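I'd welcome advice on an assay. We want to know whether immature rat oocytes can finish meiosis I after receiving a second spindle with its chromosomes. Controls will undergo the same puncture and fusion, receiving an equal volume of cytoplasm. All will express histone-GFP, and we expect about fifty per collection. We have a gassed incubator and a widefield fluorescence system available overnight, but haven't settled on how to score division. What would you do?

Most people would worry first about surgical injury, but your controls undergo the same operation, which accounts for that. I'd think harder about whether the scoring method touches the cells while they are dividing. Observation can suppress the very activity being counted, without obvious damage and without affecting everything equally. In brain slices, recording pipettes can undercount excitatory connections, possibly because their leaking contents dampen transmission, even while inhibition looks normal.

For you, overnight fluorescence would be the intrusion, and the oocytes with extra chromosomes the potentially susceptible party. Immature mouse oocytes seem to become more sensitive to filming after such a transfer, perhaps because there is more labelled chromatin for light to damage. That explanation is untested, and I can only suspect the effect in rats, but you might declare cells unable to divide when they would manage if left alone.

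Filming the controls in the same way won't protect you, so make your primary measurement on oocytes that stay in the incubator. Count polar bodies in both groups at a fixed time, and prepare chromosome spreads, since extrusion can happen without segregation. If you also want movies, film part of each group from the same collection and score it by that same endpoint. Filmed controls that fall behind their incubator siblings point to imaging stress, and a wider transfer deficit under the microscope points to sensitization. In either case, reduce exposure or correct the chamber and see whether division recovers, while taking your answer from the unfilmed pair.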